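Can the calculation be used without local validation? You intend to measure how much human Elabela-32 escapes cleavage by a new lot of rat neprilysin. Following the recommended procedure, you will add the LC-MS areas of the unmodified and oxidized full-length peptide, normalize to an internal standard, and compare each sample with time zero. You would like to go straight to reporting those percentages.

The calculation is the right one, but it needs a short check. Elabela-32 can become almost half oxidized within two hours in this assay without detectable cleavage, so its unmodified signal alone gives a false proteolytic half-life. Adding the forms fixes that whatever drives the oxidation, provided they give similar signals per mole on your instrument.

First confirm that you are collecting every form. Scan m/z 300–1200 at 0 and 120 minutes with the new lot, since the extent of oxidation may differ between lots. Each oxygen moves an ion of charge z up by 16/z. Search the same scans for fragments.

Then plot the normalized total beside the oxidized share.

- If the total stays level as oxidation rises and fragments are absent, report no detectable cleavage.
- If the total drifts with oxidation and fragments are absent, first try calibrating with an oxidized standard.
- If the total falls and fragments grow, report cleavage.

Build the scans and this plot into your first run, and release the percentages once the total behaves consistently with the fragment evidence.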